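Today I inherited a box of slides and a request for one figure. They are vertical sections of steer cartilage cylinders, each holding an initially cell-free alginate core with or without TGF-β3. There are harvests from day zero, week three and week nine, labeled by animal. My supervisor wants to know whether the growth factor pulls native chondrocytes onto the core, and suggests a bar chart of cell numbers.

Where would these cells come from? Only the cartilage can supply them, and by week nine its surface may be coming apart and letting them out. If TGF-β3 slows that decay, my bar chart could flatter the controls just because they are falling apart.

So I need two readings from each section, taken with the labels covered. One is the count on the core. The other is the state of the whole articular edge: 0 when smooth, 1 when the lamina splendens has gone, 2 when moderately eroded, and 3 when the surface is entirely lost. Day zero will show me what cutting alone did.

I'll average within cylinders and draw paired panels for erosion and cells over time. Beside the raw treatment difference, I'll compare cylinders with the same harvest and similar grades. Without shared grades, I can't untangle attraction from escape.

Sparse cells beside preserved cartilage would suggest protection, leaving attraction open. More cells without more erosion would favor recruitment, or possibly proliferation.

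Labs disagree about this association, and matching is untested, so I'll check it steer by steer.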